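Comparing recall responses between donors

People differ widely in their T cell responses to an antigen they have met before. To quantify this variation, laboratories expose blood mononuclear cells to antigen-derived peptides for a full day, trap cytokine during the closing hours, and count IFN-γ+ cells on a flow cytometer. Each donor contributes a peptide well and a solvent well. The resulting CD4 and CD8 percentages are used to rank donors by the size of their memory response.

Such a ranking is reliable only if the counted cells recognised the peptides. In prolonged cultures, IFN-γ from memory cells induces further production by NK, γδ and mucosal-associated invariant T (MAIT) cells, which together can form the majority of positive cells. MAIT cells are mostly CD8+ and vary in abundance with donor, age and sex, so they can inflate a small CD8 response severalfold and reorder the ranking.

The customary safeguards miss this. A solvent control measures only activation that occurs without peptide, while CD69 rises on bystanders and true responders alike.

Where possible, end stimulation at about eight hours. Otherwise, define conventional T cells first, as live, single CD3+ lymphocytes that are neither TCRγδ+ nor MAIT cells. Identify the latter as Vα7.2+CD161-high or MR1/5-OP-RU tetramer-positive. Split the conventional cells into CD4 and CD8, compute each subset's IFN-γ+ percentage, and deduct its solvent counterpart.

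The magnitude is uncertain for antigens other than spike. To test it, add blocking anti-CD119 (IFN-γ receptor 1) at 10 μg/ml before stimulation, alongside an isotype control. Bystander production should decline while conventional responses persist.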